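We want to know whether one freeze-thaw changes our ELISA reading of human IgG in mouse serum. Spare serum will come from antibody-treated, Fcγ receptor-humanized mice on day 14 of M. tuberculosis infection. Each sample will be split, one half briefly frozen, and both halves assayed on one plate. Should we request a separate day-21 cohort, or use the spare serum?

Plate-to-plate drift would be the common objection, but your pairs share a plate.

What catches my eye is early sampling in an engineered host, whose incidental traits can pass for experimental effects. A standard yeast plasmid, for example, carries a stray transfer RNA gene that reportedly undermines protein cross-linking experiments. Your mice can have lower lung counts than wild-type mice at two weeks, so protection is better judged at three, after a second dose.

That may well happen in these animals, but it misleads only when the answer depends on bacterial burden. Both halves of each serum come from the same mouse, so its burden cannot create a difference between them. Use the day-14 serum and calculate the frozen-to-fresh ratio for each pair.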